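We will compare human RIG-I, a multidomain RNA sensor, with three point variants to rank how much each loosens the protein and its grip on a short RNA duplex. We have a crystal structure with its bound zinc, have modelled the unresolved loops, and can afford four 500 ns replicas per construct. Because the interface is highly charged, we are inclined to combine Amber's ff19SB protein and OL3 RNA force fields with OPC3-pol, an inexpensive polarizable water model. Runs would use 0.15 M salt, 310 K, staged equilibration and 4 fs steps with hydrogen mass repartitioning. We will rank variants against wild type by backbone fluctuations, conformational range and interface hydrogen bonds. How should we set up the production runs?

A point variant typically shifts stability or binding by 1 to 3 kcal/mol, against a thermal energy of 0.6 kcal/mol at 310 K, so the signal you need to preserve is modest. The 4 fs step should not threaten it, since repartitioning masses leaves equilibrium populations essentially unchanged. Sampling is tighter, but motions that decorrelate in 20 ns give you about fifty independent observations across two microseconds. That can separate substantial local changes, though slow domain rearrangements and close rankings will remain unresolved. The zinc is also manageable with the usual parameters for a cysteine-bound site.

The water model acts on a much larger scale. The ff19SB force field works best with four-point OPC, and OPC3-pol is a different model despite the name. You would be surrounding fixed-charge protein and RNA with water that can polarize in response to them. Near a phosphate or lysine, water can then strengthen its attraction, while the competing salt bridge gets no such gain. An imbalance of just 0.2 kcal/mol across twenty to thirty interface contacts totals 4 to 6 kcal/mol, exceeding the likely mutation effect. That figure is illustrative, but the same bias would also act between domains and along your modelled loops.

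Subtracting wild type would not necessarily cancel it. Fluctuations respond nonlinearly to weakened contacts, so if wild type already starts opening or releasing RNA, the ranking may reflect which replicas happened to come apart first. Larger fluctuations, a wider conformational range and fewer hydrogen bonds are exactly what you intend to score, so the artefact would look like a result.

Run production with ff19SB, OL3 and ordinary OPC with matching ion parameters, keeping your salt, temperature, time step and replicas. Start with the four wild-type runs, and confirm that the domain folds, zinc site and crystallographic RNA contacts hold before spending the remaining budget. I cannot be certain OPC3-pol would loosen this complex, but the risk is substantial, and your comparison does not require polarizable water.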